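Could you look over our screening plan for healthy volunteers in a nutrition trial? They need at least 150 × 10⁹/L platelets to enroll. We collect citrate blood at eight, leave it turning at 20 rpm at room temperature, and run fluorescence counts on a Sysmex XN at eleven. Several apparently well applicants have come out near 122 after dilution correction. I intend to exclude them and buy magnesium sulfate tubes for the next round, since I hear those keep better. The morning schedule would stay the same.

Please hold the exclusions, because your mixer could explain these results. Citrate blood loses around 15% of its countable platelets over three hours at rest, and about 30% when it turns continuously. The missing platelets are in clumps that fluorescence cannot resolve. Buying magnesium sulfate won't be enough, since it is stable standing but loses about as much as citrate on your schedule.

Here is what I would do.

1. Estimate each fresh count as measured count / (1 − fractional loss). Your 122 / 0.70 gives roughly 174, which is probably normal.
2. Recall those applicants and decide eligibility on a promptly counted new sample. People differ too much to enroll them on an estimate.
3. Screen in EDTA, which is hardly affected by rotation.
4. For applicants with EDTA-dependent clumping, count citrate at once or hold magnesium sulfate upright and motionless. Invert only after drawing and just before analysis.

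Stability in that last group is less certain, so check delayed counts against immediate ones before allowing their tubes to wait.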